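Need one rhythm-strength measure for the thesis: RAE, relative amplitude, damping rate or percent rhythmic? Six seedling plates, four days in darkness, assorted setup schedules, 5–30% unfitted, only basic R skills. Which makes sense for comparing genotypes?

Use relative amplitude, meaning amplitude divided by mean signal, over one fixed window such as 24 to 72 h. It corrects for brightness and doesn't need a successful period fit. RAE mixes strength with noise and damping, four days gives shaky damping rates, and percent rhythmic depends on your cutoff.

In R, use lm() on each raw, background-subtracted trace with a linear trend plus sine and cosine terms at that genotype's typical period. Amplitude is the square root of the sum of those two coefficients squared. Include every living seedling, since dropping unfitted ones flatters weak genotypes, and report the unfitted percentage alongside. If you also quote mean RAE, count each failed fit as 1.

Because setup schedules varied, average by genotype within each plate, then fit lm(relamp ~ genotype + plate). Only compare genotypes that shared a plate and schedule, otherwise setup differences can masquerade as genetics. Extra light/dark cycles in 96-well plates can weaken Arabidopsis rhythms in darkness, so check whether your failed fits rise with days in the wells.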